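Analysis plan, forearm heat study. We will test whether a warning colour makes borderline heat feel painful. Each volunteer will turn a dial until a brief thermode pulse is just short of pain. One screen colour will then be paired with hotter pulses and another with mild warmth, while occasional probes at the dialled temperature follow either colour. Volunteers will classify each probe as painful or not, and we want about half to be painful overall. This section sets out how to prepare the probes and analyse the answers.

A hasty analysis would credit every painful report above 50% to conditioning, although calibration or drift could also produce that excess. In conditioning with lower-back electrical pulses in healthy young adults, a train self-set just below threshold is called painful on roughly three quarters of test trials. The same may not hold for forearm heat, so we will check before enrolment.

1. We will pilot the final probe under computer control, with both colours, among the hot and mild conditioning trials.
2. We will divide painful reports by probes delivered for each colour, average the two proportions, and repeat the count after any recalibration.
3. If that average stays near 50%, we will keep the probe. If it is far higher, we will lower the temperature and pilot again, confirming that the hot conditioning pulse still hurts.

In the main study, both colours will precede an identical probe. Our primary outcome will be each volunteer's proportion painful after the warning colour minus their proportion after the other colour.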